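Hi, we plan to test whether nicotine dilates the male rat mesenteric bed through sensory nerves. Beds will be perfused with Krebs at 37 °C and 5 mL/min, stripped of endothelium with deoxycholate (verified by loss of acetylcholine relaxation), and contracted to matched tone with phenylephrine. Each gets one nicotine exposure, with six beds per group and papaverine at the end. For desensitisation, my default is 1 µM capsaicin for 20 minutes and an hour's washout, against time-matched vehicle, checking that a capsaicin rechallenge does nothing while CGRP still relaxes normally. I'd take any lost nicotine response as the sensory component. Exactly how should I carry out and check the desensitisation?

We need capsaicin to silence the sensory fibres while leaving the muscle able to relax, so let's start with the dose. Twenty minutes at 5 mL/min passes 100 mL through a bed whose vascular volume is well under a millilitre. At 1 µM, capsaicin strongly activates TRPV1, and that is long enough for peptide depletion and desensitisation. Its direct effects on smooth muscle generally need around ten times that concentration or more.

Could leftover drug or released CGRP blunt the nicotine response? The hour's washout supplies another 300 mL, and although capsaicin is lipophilic, any residue will be well below the starting concentration. Lingering dilation would show when we match tone, and CGRP receptor desensitisation would show in our CGRP challenge. Recovery of the nerves is also unlikely, since replacing peptide requires synthesis in cell bodies that we have cut away. The rechallenge checks that they remain unresponsive.

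We have already dealt with nicotinic tachyphylaxis by using one exposure, with rundown by using time-matched vehicle, and with endothelial dilation by stripping the beds. Nicotine may act partly through sympathetic terminals that then recruit sensory fibres, but that response would still be dilation through sensory nerves, which is what we are asking about.

The order matters, because a test dose of capsaicin could itself desensitise the controls. So, after verifying denudation, we perfuse 1 µM capsaicin or matched vehicle for 20 minutes, wash for 60 minutes and establish matched phenylephrine tone. We give nicotine first, then 1 µM capsaicin, a submaximal dose of CGRP and finally papaverine, letting tone recover between challenges and expressing responses relative to papaverine. Capsaicin should relax only the vehicle beds, while CGRP should relax both groups.

With those checks met, there is little risk of mistaking nonspecific damage for a sensory effect. We can go ahead as planned and read the lost response as the component dependent on capsaicin-sensitive sensory nerves.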